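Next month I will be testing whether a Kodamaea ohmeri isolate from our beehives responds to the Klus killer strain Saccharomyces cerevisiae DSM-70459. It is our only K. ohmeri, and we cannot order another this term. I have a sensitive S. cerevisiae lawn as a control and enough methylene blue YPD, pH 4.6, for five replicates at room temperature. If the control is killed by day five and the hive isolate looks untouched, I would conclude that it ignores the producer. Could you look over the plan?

Your control will show that the producer kills, but the conclusion needs a longer observation. With this producer and these conditions, K. ohmeri LESF 1474 develops a late white halo enriched in elongated cells, although nothing clears, nothing stains and viability does not detectably fall. Removing Mlus, the satellite RNA encoding Klus, removes that halo. Should your isolate act the same way, you would discard it before seeing its response.

Score clearing and blue staining on day five as intended. Then put all five plates back and keep a separate record of white rings. Since you lack LESF 1474 to time the experiment, start by checking every other day for a fortnight.

If a ring forms, work through these steps.

1. Sample it and a distant patch of lawn on each plate, and count elongated and normal cells in a chamber. An increased elongated proportion shows that the ring is more than thick growth.
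2. Set each sample to 1,000 cells/mL and plate 100 µL on YPD. Compare the colonies after three days, because a ring alone neither shows nor excludes killing.
3. Cure DSM-70459 by growing it on YPD with 5.0 µM cycloheximide. Confirm that Mlus is absent and that your sensitive lawn is no longer killed. Spot cured and original strains side by side on the hive isolate. Report satellite dependence if the ring goes, and do not credit Klus if it stays.

The scientist replies, "If I wait the two weeks, am I sure to catch it?"

No. Your isolate might not form a halo at all, and two weeks is a starting schedule, because the time required has not been pinned down. Waiting costs you only a little shelf space, though. Keep the plates, and if they remain blank, write "no killing or halo by day N; cell shape not assessed," giving the last day you looked.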